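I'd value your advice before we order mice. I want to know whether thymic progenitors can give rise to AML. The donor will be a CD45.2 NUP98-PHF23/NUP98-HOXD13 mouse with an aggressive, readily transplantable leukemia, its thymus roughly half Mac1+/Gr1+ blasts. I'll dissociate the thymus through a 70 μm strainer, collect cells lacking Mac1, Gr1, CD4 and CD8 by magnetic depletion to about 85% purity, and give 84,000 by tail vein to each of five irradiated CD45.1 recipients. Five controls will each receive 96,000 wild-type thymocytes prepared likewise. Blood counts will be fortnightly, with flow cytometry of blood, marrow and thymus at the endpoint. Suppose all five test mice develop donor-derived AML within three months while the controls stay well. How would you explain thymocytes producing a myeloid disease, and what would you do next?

Let's count what goes into each mouse. At 85% purity, 84,000 cells include about 12,600 that we meant to remove. The thymus started as half blasts, so roughly 6,000 could be Mac1+/Gr1+ leukemic cells. If even one in a thousand initiates disease, we expect nearly every recipient to get AML, and that frequency is quite plausible for an aggressive, readily transplantable leukemia.

Would better purity rescue us? Only partly, because immature AML cells that infiltrated the thymus may lack all four markers. CD45.2 identifies the donor but cannot identify the cell of origin, and our wild-type controls contain no leukemia to carry over.

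So we would explain five AMLs most simply as transfer of existing leukemia, with no need for thymocytes to change lineage. Before ordering, let's switch to young donors without detectable leukemia and double-sort lineage-negative, Kit-positive DN1 and DN2 cells, plus committed DN3 cells. Alongside them we would transplant matched marrow and graded doses of myeloid cells spanning the measured contamination. Clonal Tcrb rearrangements in sorted myeloid blasts would support thymic origin, although AML can rearrange these genes aberrantly and the earliest progenitors lack rearrangements. T-lineage fate mapping would strengthen the case.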